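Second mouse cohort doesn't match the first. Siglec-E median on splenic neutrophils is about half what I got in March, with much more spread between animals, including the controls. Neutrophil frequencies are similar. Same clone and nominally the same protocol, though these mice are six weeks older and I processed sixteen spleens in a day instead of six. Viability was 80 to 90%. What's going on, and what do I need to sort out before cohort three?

The longer processing day is my main suspect. With sixteen spleens, neutrophils wait longer and for unequal times, and overall viability can hide their deterioration because most splenocytes are lymphocytes. Six weeks of age is a less likely explanation in adult mice.

Your existing files should help separate the possibilities:

- For handling, plot Siglec-E against harvest order, and check neutrophil viability, scatter and CD11b if you have it. A trend calls for smaller batches, kept cold, with timed red cell lysis.
- For limiting antibody, see whether the most cellular samples stained weakest, and whether the lot changed or a tandem dye has aged. Retitrate and stain a fixed number, such as one million cells in 100 µl, using Fc block and one master mix.
- For the instrument, compare settings and bead QC with March. A change could halve the median, but would only explain the spread if it drifted during acquisition.

Before cohort three, split two or three control spleens and stain immediately or after two and four hours, at your usual antibody concentration and double it. If neither matters, compare both ages side by side.

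Then run age-matched mice in batches of six or so, with groups balanced across batches and beads to match settings. Cohort two may still be usable against its own controls, provided the groups weren't processed one after another.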